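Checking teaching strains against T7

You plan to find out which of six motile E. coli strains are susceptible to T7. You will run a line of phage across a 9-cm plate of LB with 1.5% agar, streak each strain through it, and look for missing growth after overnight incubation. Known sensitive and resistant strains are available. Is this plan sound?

A cleared zone can change its course when the bacteria around it are migrating. In rich swim agar, at about 0.2–0.3%, an E. coli front meeting T7 develops a widening sector whose flanks typically rejoin, leaving a narrow infection that moves with the front. A small plate can end too soon to show this. Your agar is 1.5%, which these cells cannot swim through, so the standard plate is appropriate.

1. Let the phage line dry, because surface liquid would smear both phage and cells.
2. Cross it once per strain with a fresh loop, so that each streak has an unexposed stretch for comparison.
3. Include both reference strains. They show that the phage is active and what unaffected growth looks like.
4. Incubate overnight and score growth at and beyond the crossing. There is no swimming front to wait for.
5. Confirm doubtful results by spotting phage dilutions on a lawn, since individual plaques demonstrate productive infection.

Go ahead with the 9-cm plates as planned.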